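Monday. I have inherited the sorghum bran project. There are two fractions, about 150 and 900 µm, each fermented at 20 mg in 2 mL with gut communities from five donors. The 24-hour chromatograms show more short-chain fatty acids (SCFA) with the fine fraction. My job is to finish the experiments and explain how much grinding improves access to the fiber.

Grinding also multiplied the surfaces in each tube. Inedible beads can lift SCFA a little, especially fine beads, even over 24 hours in 5% glucose. I can't credit access with the whole gap yet. Reports from other labs conflict, so I need my own measurement.

I'll wash glass beads matching both fractions and use 0, 20, 100 and 500 mg per tube. Could I just swap them for the bran? No, those cultures would starve and conceal any effect. Bead tubes and their blanks all get glucose, at 5% in one series and a level approximating the bran's yield in another.

I'll inoculate at 1% from the same donors' overnight cultures, incubate anaerobically at 37°C for 24 hours, and fit SCFA ~ bead size + bead mass + (1 | donor).

I'll compare fine-minus-coarse gaps at similar area, using 6 × mass / (density × diameter). That is only approximate, and subtracting the 500 mg result directly would be wrong. Sterile and inoculated pH readings, plus a second bead material, should flag alkali leaching.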